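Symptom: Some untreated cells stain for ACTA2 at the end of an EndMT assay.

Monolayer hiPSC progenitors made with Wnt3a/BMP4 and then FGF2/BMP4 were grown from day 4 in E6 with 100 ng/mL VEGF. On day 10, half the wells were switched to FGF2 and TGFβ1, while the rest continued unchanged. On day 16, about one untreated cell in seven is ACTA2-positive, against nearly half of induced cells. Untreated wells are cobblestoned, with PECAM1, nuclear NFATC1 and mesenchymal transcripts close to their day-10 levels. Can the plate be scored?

Valve endothelial-like cells can look clean on day 10 and still become mesenchymal without induction when BMP4 and TGFβ1 accompany VEGF during specification. Both factors promote EndMT, and a control that drifts makes the induced response look too small.

This plate does not have that history. BMP4 was used only to make the progenitors. Specification took place in VEGF alone, and the controls stayed at the full dose. Their shape, markers and transcripts also held through the endpoint. An ACTA2 background of roughly 15% is expected in such cultures, so there is no reason to rederive them.

Score the plate as usual. Apply one ACTA2 threshold to all wells, divide positive cells by total nuclei, and subtract the control percentage from the induced percentage for each independent differentiation. Report both percentages, their difference and its variation, together with the endothelial markers. These counts alone cannot separate conversion from overgrowth by other cells.

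Stability has been mixed across laboratories, so repeat the same endpoint check whenever you introduce another line.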